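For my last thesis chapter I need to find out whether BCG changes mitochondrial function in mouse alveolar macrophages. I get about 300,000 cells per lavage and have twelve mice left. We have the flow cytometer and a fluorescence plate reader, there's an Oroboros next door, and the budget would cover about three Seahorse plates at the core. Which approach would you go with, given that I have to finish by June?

I'd use Seahorse, with flow on the leftover cells. It measures respiration directly and suits your yield, whereas the Oroboros could take several mice per chamber. Assuming you're adding BCG ex vivo:

1. Use two mice for a pilot on a 96-well instrument. Compare 40,000 and 70,000 cells per well and titrate FCCP from 0.5 to 3 µM, with 1.5 µM oligomycin and 0.5 µM each of rotenone and antimycin A.

2. Run two plates with four mice each, splitting each lavage between untreated and BCG, with two or three wells apiece. An MOI of 5 for 24 hours is a reasonable start. Wash off free bacteria, normalise to nuclear counts, and analyse as eight pairs.

3. Give one well per mouse and condition vehicle instead of FCCP. At this MOI, FCCP can inflate the later rotenone/antimycin rate, probably through an oxidative burst, making basal respiration and proton leak falsely low or negative. Alveolar macrophages may differ, so compare final rates. If FCCP raises them, subtract each condition's FCCP-free rate for those two parameters.

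4. Keep two mice in reserve. Stain spare cells with about 20 nM TMRM, MitoTracker Green and a viability dye, including FCCP and unstained controls because these cells are very autofluorescent.

If BCG is given in vivo, use five mice per group after the pilot, with both groups on each plate. If the pilot fails, fall back on flow plus a plate reader lactate assay, though neither measures respiration.

Book the core now and confirm that they accept live BCG. Lavaging eight to ten times with warm PBS containing 2 mM EDTA may also improve your yield.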